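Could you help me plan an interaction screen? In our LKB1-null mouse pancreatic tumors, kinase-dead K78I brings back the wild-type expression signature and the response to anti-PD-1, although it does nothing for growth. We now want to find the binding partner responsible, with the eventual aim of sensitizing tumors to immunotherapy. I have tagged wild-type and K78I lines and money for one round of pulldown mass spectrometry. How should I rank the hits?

Hold the screen, because it assumes a scaffolding function you haven't established. K78I reportedly has about a tenth of normal activity, which could support both rescues while falling short for growth.

First, express inactive D194A at matching levels, confirm normal localization and partner binding, and compare phospho-SIK across lines. Then repeat both readouts. Expect a knockout-like signature, though the anti-PD-1 outcome is less certain.

If only K78I rescues, spend the money on substrates that respond to low LKB1 activity. If D194A also rescues, run the pulldowns and prioritize partners shared by all three proteins.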